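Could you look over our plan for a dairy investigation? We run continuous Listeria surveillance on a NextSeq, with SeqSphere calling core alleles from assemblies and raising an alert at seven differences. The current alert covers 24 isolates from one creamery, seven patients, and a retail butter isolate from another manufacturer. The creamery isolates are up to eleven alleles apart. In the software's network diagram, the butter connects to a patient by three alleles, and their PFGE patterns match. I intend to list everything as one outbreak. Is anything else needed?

Listing everything now could implicate a butter maker that has no part in this outbreak. One lineage can occupy unconnected plants, leaving an outsider closer to a patient than the creamery isolates are to each other. Your alert and minimum spanning diagram cannot settle that, and UPGMA can also mislead because it assumes equal evolutionary rates.

Keep your assembly-based calls. Add known unrelated PFGE matches, plus an outgroup of the same sequence type with another pattern. Choose pairwise ignoring of missing values, run neighbor joining, which accommodates uneven rates, and root on the outgroup. Then see whether the butter falls within the clade of creamery isolates and exposed patients.

Whichever way it falls, repeat the analysis with core and accessory loci together. If the butter is outside, list the variants separating it from every member, and examine the reads for conflicting calls. This advice has had little testing, and that was on another platform, so make sure your unrelated controls are excluded. Check for shared suppliers before making the final decision.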